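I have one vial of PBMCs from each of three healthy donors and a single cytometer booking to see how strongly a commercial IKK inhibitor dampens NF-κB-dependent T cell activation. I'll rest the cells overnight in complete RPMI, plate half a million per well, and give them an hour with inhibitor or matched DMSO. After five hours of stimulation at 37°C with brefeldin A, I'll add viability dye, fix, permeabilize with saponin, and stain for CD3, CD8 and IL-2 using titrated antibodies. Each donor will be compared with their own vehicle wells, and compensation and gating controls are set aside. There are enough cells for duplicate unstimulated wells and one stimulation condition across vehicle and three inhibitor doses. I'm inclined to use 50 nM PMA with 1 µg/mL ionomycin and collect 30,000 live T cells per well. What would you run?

PMA with ionomycin suits this question. It bypasses the T cell receptor, but PMA still reaches NF-κB through PKC and IKK, so your inhibitor's target remains in the pathway. The pair also drives AP-1 and NFAT, and such strong stimulation could make partial inhibition look smaller than it would with antigen. IL-2 transcription depends substantially on NF-κB alongside those factors, though, so I would expect an effective inhibitor to show clearly. Switching to CD3/CD28 would probably leave you far fewer responding cells at five hours.

PMA also pulls CD4, and to a lesser extent CD3, off the surface. Your panel copes with that, since you can treat CD3-positive, CD8-negative cells as mostly CD4 cells, and staining after permeabilization picks up internalized CD3. Brefeldin A would hinder a surface activation marker and cuts off secreted cytokine feedback, but neither matters much for directly induced intracellular IL-2.

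The inhibitor could remove survival signals as well as activation signals. Six hours of exposure is short, however, and the viability dye will reveal substantial killing and exclude dead cells, while matched DMSO covers the solvent. Effects on other kinases are possible at the top dose, which limits mechanistic claims but still lets you measure how strongly this compound dampens the response. Half a million rested PBMCs should comfortably yield 30,000 live T cells, even after washing losses.

I would run it exactly as you describe, with 50 nM PMA and 1 µg/mL ionomycin across vehicle and the three doses, and report the IL-2-positive percentage in each subset relative to that donor's vehicle.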